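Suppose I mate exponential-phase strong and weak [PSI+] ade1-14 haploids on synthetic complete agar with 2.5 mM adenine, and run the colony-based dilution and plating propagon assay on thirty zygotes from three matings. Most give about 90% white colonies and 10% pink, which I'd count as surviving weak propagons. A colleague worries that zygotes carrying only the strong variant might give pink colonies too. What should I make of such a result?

Your colleague's worry turns on whether a cell inheriting one strong propagon could found a pink colony. In this assay, guanidine blocks fragmentation by Hsp104, so the existing propagons are diluted among the descendants. Once the cells are plated without guanidine, fragmentation resumes and a strong seed rebuilds its population within a few generations, far fewer than the twenty or so needed for a colony. Colour then reflects the variant, not the starting seed number. Early loss can produce red sectors, but seldom uniform, heritable pink. Spontaneous variant changes and ade1 suppressors should be much too rare to supply one Ade+ colony in ten across most zygotes. The adenine in the mating plate removes selection for the prion and will be long gone when you score colour.

The other consideration is undercounting. A cell that still holds both kinds of propagon will usually give a white colony, and weak seeds may re-establish less efficiently. That could shift the percentage, but would hide weak propagons without creating them.

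I would read the result as you do: most zygotes still contain transmissible weak propagons, making up about 10% of those recovered, even though the strong variant normally takes over their progeny. To satisfy your colleague, run strong × strong zygotes alongside, which should give essentially only white [PSI+] colonies, and restreak some pinks to confirm that they stay pink and cure to red on guanidine.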